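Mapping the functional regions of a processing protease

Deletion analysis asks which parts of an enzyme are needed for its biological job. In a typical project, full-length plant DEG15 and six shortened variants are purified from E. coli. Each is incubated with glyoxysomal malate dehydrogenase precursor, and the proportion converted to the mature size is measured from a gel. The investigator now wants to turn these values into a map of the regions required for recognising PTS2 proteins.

Such a map could merely chart general proteolysis, which also matures this unusually susceptible precursor. First require the full-length enzyme to convert both thiolase and glyoxysomal citrate synthase precursors into discrete mature products absent from negative controls. Only then score the deletions, using those substrates.

Soluble bacterial enzyme may fail despite added calcium and calmodulin, although the evidence covers only one expression system. If it does, express the variants, with their peroxisomal targeting signal intact, in deg15 knockout plants. Immunoblot for thiolase and malate dehydrogenase maturation, and confirm that inactive variants accumulate as protein.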